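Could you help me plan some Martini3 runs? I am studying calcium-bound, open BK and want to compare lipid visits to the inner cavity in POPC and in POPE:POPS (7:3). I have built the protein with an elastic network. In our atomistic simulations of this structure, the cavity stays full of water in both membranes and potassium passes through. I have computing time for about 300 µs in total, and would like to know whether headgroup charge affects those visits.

You can solvate normally and compare the membranes directly. That approach becomes misleading when a pore dewets atomistically, as calcium-free BK usually does, while its coarse-grained model stays wet. Retained water can then suppress lipid entry and support a composition difference that a dry pore would lack, so water-excluded runs are needed as well. Your open channel stays hydrated in both membranes, which makes a wet pore the correct state to sample.

1. Build POPC, POPE:POPS and pure POPE systems. You need the third because your mixture changes both the main headgroup and the charge relative to POPC.

2. Keep the protein model, network, salt concentration, temperature and pressure settings identical. Make three independent builds of each membrane, with fresh lipid placement.

3. Solvate, minimise and equilibrate as usual. Confirm that the cavity has filled and that the builder left no lipid inside it.

4. Run each replica for 30 µs. This uses 270 µs and leaves some time for equilibration.

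5. Align the frames on the pore. Define a cylinder of 1 nm radius running 2 nm from the innermost filter residue toward the cytoplasm, and count water beads, headgroup beads, tail beads and distinct lipids within it.

6. Multiply bead counts by about four to estimate water molecules and lipid heavy atoms, and compare these with your atomistic trajectories. Occasional headgroups in a wet cavity do not establish block.

7. Discard any initial drift, average each replica, and calculate uncertainty from the replica means. Neighbouring frames are too correlated to serve as independent samples.

8. Report the differences as properties of the open state. POPE against POPC tests the change of neutral headgroup, while POPE:POPS against POPE tests the addition of anionic lipid, which is the comparison that bears on your question about charge.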